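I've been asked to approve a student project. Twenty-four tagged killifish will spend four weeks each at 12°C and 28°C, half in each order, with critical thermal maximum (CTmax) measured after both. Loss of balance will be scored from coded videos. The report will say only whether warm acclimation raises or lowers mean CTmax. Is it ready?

Scorer bias is the obvious concern, but the coded videos deal with that.

I do notice that animals are reused, so the first treatment could persist into the second. Killifish kept and tested warm retain about 1°C of extra tolerance after a cold month, with no detectable converse effect. Counterbalancing won't cancel that, which is why measuring plasticity accurately calls for going cold first or allowing longer after cooling.

To mislead these students, though, the carryover would have to erase or reverse the difference, because they want only its direction. Raising half the cold readings by a degree takes about half a degree off a response of roughly 6°C. Warm acclimation will still plainly raise CTmax. I'll approve the plan as written.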